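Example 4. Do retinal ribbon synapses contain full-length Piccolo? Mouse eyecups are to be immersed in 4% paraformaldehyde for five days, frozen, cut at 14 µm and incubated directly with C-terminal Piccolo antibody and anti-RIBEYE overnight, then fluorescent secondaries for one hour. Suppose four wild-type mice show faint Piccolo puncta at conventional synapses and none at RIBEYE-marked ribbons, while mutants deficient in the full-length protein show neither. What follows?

Let's start with what the controls tell us. The puncta disappear in the mutants, so the antibody is specific, and RIBEYE shows us where the ribbons are. Neither establishes that Piccolo's C-terminus is accessible at a ribbon.

Now we look at fixation. Retinal active-zone proteins are usually stained after minutes to perhaps an hour in paraformaldehyde. We have allowed five days, with no antigen retrieval, so extensive cross-linking of these dense protein assemblies is likely. Could that erase a real signal? Our conventional synapses, which should stain clearly, are already faint. Ribbons would need only somewhat less protein, or somewhat more masking, to drop below detection. RIBEYE offers little reassurance, because it is very abundant and presents different epitopes.

So we can say that full-length Piccolo is detected at conventional synapses, but we cannot conclude that ribbons lack it. They may well do so, since ribbons mainly use the shorter variant Piccolino, but this preparation could look the same either way. We should repeat with roughly 15 to 30 minutes of fixation, keep the mutants, and add an N-terminal antibody that recognises both forms. Bright conventional puncta alongside N-terminal-positive, C-terminal-negative ribbons would then support absence.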